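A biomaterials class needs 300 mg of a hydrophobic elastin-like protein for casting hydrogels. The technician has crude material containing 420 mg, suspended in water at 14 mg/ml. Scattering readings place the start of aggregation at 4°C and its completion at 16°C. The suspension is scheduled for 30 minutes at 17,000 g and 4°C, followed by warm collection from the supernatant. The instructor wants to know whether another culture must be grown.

**1. Will the scheduled procedure supply the class?**

It probably will not. Comparing 420 mg with 300 mg overlooks early aggregates that sediment in the cold. Most protein stays dissolved at the start of the transition, but allow for losing about a third over half an hour. Input × (1 − loss) then gives around 280 mg before collection.

**2. What change could spare another culture?**

Cut the cold spin to 2 minutes, giving aggregates less time to settle. Retaining roughly four fifths would leave about 335 mg, a modest margin for later handling. Adding urea is a poor first remedy, since 4 M can move the transition out of reach of practical warming.

**3. What should be confirmed before deciding?**

These allowances derive from a single protein and may not transfer. Spin small portions for times between 2 and 30 minutes, check their temperatures, and run both fractions on a gel. After correcting for dilution and volume, divide pelleted product by total product. Take the briefest spin that removes contaminants through warm collection, and grow more if the scaled yield falls below 300 mg.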